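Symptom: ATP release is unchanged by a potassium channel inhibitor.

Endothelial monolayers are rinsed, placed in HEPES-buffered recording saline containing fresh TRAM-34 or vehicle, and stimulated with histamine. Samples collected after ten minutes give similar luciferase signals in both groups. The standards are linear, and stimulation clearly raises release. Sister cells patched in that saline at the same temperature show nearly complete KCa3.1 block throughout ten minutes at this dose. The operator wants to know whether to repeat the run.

Explanation: Matching signals arise when release does not need the current, or when the current was never adequately blocked. Suspect the latter when a saline dose is carried into culture medium, which can sap its effect quickly even without serum. This assay stayed in recording saline, where block was observed for the entire exposure.

Action: Accept the run without increasing the concentration. Subtract blanks, normalize to cell number, and estimate the treatment difference across independent cultures. If its confidence interval excludes a meaningful decrease, report that this acute release does not appreciably depend on KCa3.1.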